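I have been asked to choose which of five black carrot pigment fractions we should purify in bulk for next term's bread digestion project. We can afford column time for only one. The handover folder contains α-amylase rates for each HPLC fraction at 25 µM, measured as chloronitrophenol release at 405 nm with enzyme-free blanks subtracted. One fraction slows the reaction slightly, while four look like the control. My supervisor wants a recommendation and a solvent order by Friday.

I cannot discard those four yet. Even purified black carrot pigments can inflate apparent product release enough to hide inhibition, and blanks do not fix that. Before ordering, I will run single-injection calorimetry, adding enzyme to 5 nM into 1 mM substrate at 37 °C, alone and with each fraction at 100 and 25 µM. Inhibitors lower initial power and prolong the reaction, leaving total heat similar. If only calorimetry detects inhibition at 25 µM, it decides our choice. Labs report mixed findings, so I must test ours without presuming they are active.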